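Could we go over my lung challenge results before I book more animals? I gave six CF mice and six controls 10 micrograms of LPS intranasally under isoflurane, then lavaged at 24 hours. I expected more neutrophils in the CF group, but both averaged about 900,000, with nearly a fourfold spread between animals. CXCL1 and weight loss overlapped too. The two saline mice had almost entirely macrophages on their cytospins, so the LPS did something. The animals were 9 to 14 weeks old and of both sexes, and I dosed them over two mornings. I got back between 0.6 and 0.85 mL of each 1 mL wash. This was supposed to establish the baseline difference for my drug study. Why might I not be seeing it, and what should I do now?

Most likely, variable intranasal delivery is swamping any genotype effect. With a fourfold spread and six mice per group, you could only reliably detect a large difference, so I would hold off on the drug study. These are the causes I would consider, in order.

- The lung dose varies with anaesthetic depth and swallowing. Use a consistent 40 to 50 microlitres, or switch to oropharyngeal aspiration if your protocol allows. Check your technique with Evans blue in a terminal practice.
- Sex, age and dosing day add noise. Use littermates within a two-week age range, balancing sex and genotype within each session.
- The dose or timing may miss the phenotype. A strong challenge can obscure greater sensitivity, and CF mice may differ mainly in resolution. CXCL1 peaks within hours, so overlap at 24 hours says little.
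- Your strain may have little phenotype after a single challenge, particularly if it retains some CFTR function. Gut-corrected Tg(FABP-hCFTR) mice express human CFTR in their macrophages, which might blunt the difference, though that effect is unproven. If that is your line, test lavage macrophages by RT-PCR with primers that detect human CFTR, and use transgene-free knockout or F508del mice for the next comparison.

Before using more animals, look up the full strain name and plot neutrophils against day, sex, age and recovered volume. Your recovery varies only 1.4-fold, so it is unlikely to explain the spread, although pooling three washes will help. Clustering by day or sex suggests a design problem, while mice with both low counts and little weight loss probably received less LPS.

Next, check aspiration in four or five wild types, aiming for a coefficient of variation around 30% or less. Then compare genotypes at a lower dose, say 2 micrograms, at 24 and 72 hours, counting blind. At that variability, allow roughly ten per genotype per time point to detect a 50% increase.

If the groups still overlap with tight data, change the model. Repeated LPS suits a drug aimed at persistent inflammation, while Pseudomonas agar beads are better if bacterial clearance matters.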